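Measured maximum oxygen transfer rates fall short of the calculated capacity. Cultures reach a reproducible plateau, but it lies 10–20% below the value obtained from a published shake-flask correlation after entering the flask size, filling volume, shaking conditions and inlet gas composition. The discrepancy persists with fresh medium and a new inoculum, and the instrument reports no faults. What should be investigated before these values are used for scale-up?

Probably nothing is wrong. A 10–20% shortfall is within the usual uncertainty of shake-flask correlations, especially those derived with sulfite solution or another medium.

Check that the correlation covers your shaking diameter, flask material and viscosity, and accounts for your medium's oxygen solubility. Use headspace oxygen in the calculation, since respiration lowers it below the inlet value.

Then run two or three filling volumes. A plateau that rises as volume falls, with a similar percentage offset, confirms oxygen transfer limitation. An unchanged plateau suggests a biological or nutrient limit. Verify sensor calibration and the entered volumes during that run.

If those checks pass, use the measured values as your flask capacity. Size the reactor's oxygen supply from a run without oxygen limitation, because the plateau understates the culture's demand.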